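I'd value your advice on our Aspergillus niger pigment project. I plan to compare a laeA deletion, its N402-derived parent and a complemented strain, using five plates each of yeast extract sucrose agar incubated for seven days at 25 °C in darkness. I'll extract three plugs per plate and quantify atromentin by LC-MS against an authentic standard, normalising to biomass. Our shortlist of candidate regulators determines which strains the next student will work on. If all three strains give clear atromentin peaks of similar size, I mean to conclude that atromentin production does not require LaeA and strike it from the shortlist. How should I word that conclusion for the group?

Your comparison is well built for the plates you are growing. The parent supplies the baseline, the complemented strain covers stray effects of transformation, and an authentic standard makes mistaken peak identity unlikely if retention time and spectrum agree. Five plates per strain are reasonable, with the plate as your replicate. Differences in sporulation or biomass could distort the ratios, and detector saturation could flatten them, but neither would create a clear peak in a strain unable to make the compound.

So if your conclusion later proved wrong, I doubt the measurement would be to blame. The weaker assumption is that yeast extract sucrose agar speaks for other growth conditions. LaeA acts within a network that also responds to carbon, nitrogen, pH, light and development. A very rich, sugary medium strongly favours secondary metabolism and could activate the atromentin genes by a route that bypasses LaeA, while the same genes depend heavily on it elsewhere. All three strains would then look alike, and neither replication nor complementation would reveal the dependence, because every plate shares the same environment.

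That is physiologically plausible, although nothing you have described shows that it happens. A single harvest adds a smaller limitation, since a delayed producer could catch up by day seven. Your result would disprove an absolute requirement for LaeA, but the shortlist asks whether it regulates production, which is a broader question. Striking it off would probably mean that the next student never tests it again.

I would write: "LaeA was not required for atromentin production on yeast extract sucrose agar after seven days at 25 °C in darkness, where deletion, parent and complemented strains accumulated similar amounts per unit biomass. Its role under other conditions remains untested." Run the experiment as planned, but keep LaeA on the shortlist. I would be confident in that statement, while dependence on another medium remains a real, unproven possibility.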